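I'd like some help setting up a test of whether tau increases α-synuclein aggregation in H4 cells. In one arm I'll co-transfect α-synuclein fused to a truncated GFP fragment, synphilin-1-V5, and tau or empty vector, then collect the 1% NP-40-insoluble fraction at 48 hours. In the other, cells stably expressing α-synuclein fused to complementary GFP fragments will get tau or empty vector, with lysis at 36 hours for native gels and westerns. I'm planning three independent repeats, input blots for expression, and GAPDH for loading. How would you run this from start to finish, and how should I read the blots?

The GFP fragments could alter α-synuclein assembly, and complemented GFP stabilizes complexes once they form. However, each tau sample is compared with a control carrying identical tags. To mislead, tau would have to act through the tags in two different constructs, which is unlikely if both arms agree. A more practical risk is that tau changes α-synuclein abundance, which the input blots will reveal.

Seed cells to reach about 70% confluence, keep total DNA equal, and check tau transfection by immunostaining, since untransfected stable cells dilute any effect. At 48 hours, lyse the first arm for 30 minutes on ice in 1% NP-40 with protease and phosphatase inhibitors. Equalize protein, save input, and spin at about 16,000 g for 30 minutes at 4 °C. Keep the supernatant, wash the pellet, and sonicate it in 2% SDS. Run matched proportions across conditions, probing for α-synuclein, tau and V5. Use GAPDH for input and soluble fractions, and a total protein stain for pellets, where GAPDH should be scarce.

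At 36 hours, lyse the stable cells mechanically in cold, detergent-free buffer and clarify gently. Run equal protein on native gels without heat, SDS or reducing agent, alongside SDS gels for total α-synuclein, tau and GAPDH. Fixing membranes in 0.4% paraformaldehyde improves α-synuclein retention.

The design is sound as planned. Using unsaturated exposures, compare insoluble α-synuclein relative to input between tau and vector within each repeat. A higher ratio, ideally with soluble depletion and similar synphilin-1, indicates increased insolubility. On native gels, a greater share of lane signal in slowly migrating species supports increased oligomerization, although mobility does not give exact size. A rise merely proportional to input indicates more protein. Increases in both normalized measures support tau promoting α-synuclein aggregation in these cell models.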